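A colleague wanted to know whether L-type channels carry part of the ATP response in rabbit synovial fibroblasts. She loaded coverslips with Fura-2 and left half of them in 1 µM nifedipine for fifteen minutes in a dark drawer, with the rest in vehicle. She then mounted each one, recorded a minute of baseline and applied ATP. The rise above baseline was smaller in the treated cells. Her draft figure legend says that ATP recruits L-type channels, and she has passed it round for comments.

The legend is premature, because nobody saw what happened in the drawer. Nifedipine alone can raise cytosolic Ca²⁺ in some non-excitable cells, even at 1 µM. If it did so here, she subtracted an elevated baseline, which shrinks the calculated response unless the two signals add. Even a rise that had faded could have drained the stores that ATP draws on. Evidence for the effect in fibroblasts is slim, so she needs to check her own cultures.

She should first look for working channels by applying about 50 mM KCl, substituted for equimolar NaCl, followed by ATP. If the cells answer ATP but ignore potassium, L-type involvement is unlikely and more nifedipine runs will add little.

If potassium does evoke entry, the essential repair is to move the incubation onto the microscope. On fresh coverslips, she should record two drug-free minutes and keep imaging through five to ten minutes of 1 µM nifedipine, treating vehicle coverslips identically. Ultraviolet light destroys the drug, so she needs a shielded reservoir and brief ratio pairs every 5–10 seconds.

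For each cell, she should calculate ΔR = R − R₀, where R is the background-corrected 340/380 ratio and R₀ is its mean before the drug. A real rise exceeds noise and vehicle changes, with the 340 nm signal climbing as the 380 nm signal falls.

Such a rise would make her nifedipine comparison unusable. Subtracting it would not restore the stores, so she would need to rely on depolarisation and a structurally unrelated blocker, also checked alone. If the trace is flat, she can add ATP with nifedipine still flowing and compare peak and plateau with same-day vehicle, counting coverslips as replicates.

Her legend can stand if a blocker that does nothing alone reduces both the potassium and ATP responses. Failing that, she should explore store-operated and TRP channels by removing and restoring external Ca²⁺.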